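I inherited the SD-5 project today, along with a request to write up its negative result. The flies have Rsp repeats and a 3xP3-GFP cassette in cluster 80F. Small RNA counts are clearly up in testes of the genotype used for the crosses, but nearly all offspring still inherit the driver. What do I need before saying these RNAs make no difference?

That cassette is still in there. Its strong promoter might make the cluster produce countable but useless RNAs, so scoring more flies settles nothing. The precedent is thin, but I can check. I'll remove GFP with Cre, or by editing if it lacks loxP sites, confirm by PCR, and cross out the enzyme. Then I'll remeasure RNAs and drive beside matched parental and marked flies. I also want native Rsp raised independently. Kipferl mutants count only if replicated testis sequencing shows that rise in my genotype. The write-up waits.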